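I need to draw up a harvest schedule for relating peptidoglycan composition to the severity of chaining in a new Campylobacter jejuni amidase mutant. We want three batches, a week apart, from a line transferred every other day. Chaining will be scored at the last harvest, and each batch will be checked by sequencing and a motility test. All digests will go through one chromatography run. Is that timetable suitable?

Week-to-week instrument variation is the obvious concern, but the single run removes it.

Spacing the harvests also gives each sample a different length of history in culture. When cells start out badly impaired, that history can include adaptation, and samples bearing one strain name may represent different states.

My first and third batches would be seven passages apart. I could be pairing walls from severely chained cells with images of their much improved descendants, and so link their composition to the wrong degree of chaining.

Would the quality checks warn me? Much of this mutant's growth and chaining defect can disappear within about five passages with no suppressor detected by sequencing, and it can remain nonmotile throughout. Both checks could therefore pass. The cause of the recovery is unknown, as is whether wall composition shifts with it.

The schedule must tie severity to minimally passaged material. I will freeze three independent mutants on isolation, record their growth and chaining immediately, and raise each batch from one of those stocks. To get enough material I will spread more plates at once, counting any unavoidable expansion as passage. Every harvest gets its own gentle wet mount, scored for all chain lengths and clumps.

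Alongside, I will passage the three isolates and the parent at least seven times, then harvest early and late stocks together. If they differ, I will analyse them separately, label them by passage, and use the earliest to describe what losing the amidase does.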